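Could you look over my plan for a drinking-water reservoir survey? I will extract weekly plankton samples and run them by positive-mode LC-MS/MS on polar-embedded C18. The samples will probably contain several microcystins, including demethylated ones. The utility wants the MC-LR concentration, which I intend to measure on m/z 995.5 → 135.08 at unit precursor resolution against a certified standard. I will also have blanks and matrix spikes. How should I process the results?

Your transition suits the question. The case that calls for extra work is measuring [D-Asp3]MC-LR at 981.5 → 135.08. In some extracts, isomers lacking a methyl on the Adda backbone overlap that congener on polar-embedded C18 and add to its signal. For that target, you would run extract beside standard and look for 553.3, 361.2 and 585.3 under the peak.

You are selecting 995.5 with a narrow window. Those isomers are 14 Da lighter, so the first quadrupole rejects them before fragmentation. Even if your reservoir contains them, they cannot contribute their 135.08 fragment to your MC-LR trace.

Build the calibration curve, confirm MC-LR by retention time and your normal qualifier, and check the blanks. Use the matrix spikes to assess recovery and ion suppression as you ordinarily would. Convert each extract concentration to a water concentration by multiplying by the extract volume and dividing by the volume sampled, allowing for any dilution. Go ahead and report MC-LR from 995.5 → 135.08.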